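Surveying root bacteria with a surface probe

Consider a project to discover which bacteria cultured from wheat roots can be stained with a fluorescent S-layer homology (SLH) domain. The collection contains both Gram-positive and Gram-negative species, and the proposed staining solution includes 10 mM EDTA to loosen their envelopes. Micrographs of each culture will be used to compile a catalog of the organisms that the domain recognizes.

A bacterium that is dark in EDTA may label readily without it. This is established for the SLH domain of LysBT1 on Escherichia coli BL21(DE3) and Geobacillus stearothermophilus, although Bacillus cereus stays labeled. How far the loss extends to other domains is unsettled, so a new survey must allow for it. A catalog built solely on treated cells risks omitting binders of either Gram type.

Prepare two portions of every washed, exponential-phase culture, one untreated and one with 10 mM EDTA. Stain for one hour at 37°C using 0.16 µM probe in 50 mM Tris-HCl, pH 7.4. Wash twice and record intact cells at a fixed exposure. The free tag and the native host serve as negative and positive controls.

Interpret the portions together. Signal confined to untreated cells indicates EDTA-sensitive binding, while signal confined to treated cells indicates treatment-dependent binding. Signal in both means that either condition suffices. These patterns do not locate the ligand. Enter an organism as showing no detectable binding only when both portions are dark and the host is labeled.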